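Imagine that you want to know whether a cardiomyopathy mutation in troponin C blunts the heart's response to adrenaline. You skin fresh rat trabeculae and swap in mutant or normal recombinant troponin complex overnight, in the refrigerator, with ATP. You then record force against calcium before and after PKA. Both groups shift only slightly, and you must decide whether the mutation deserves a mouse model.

Troponin that goes into fresh muscle unphosphorylated need not stay that way. By morning, over half the troponin I may carry phosphate, probably thanks to leftover kinases, though that remains an inference. Both PKA shifts can then shrink, concealing any difference between them.

So, before deciding about mice, repeat the experiment and remove the phosphate last. After exchange, give lambda phosphatase, 3,000 units/mL, an hour at room temperature in manganese buffer free of ATP and EGTA. Wash, take the baseline straight away, and only then add PKA. Verify your starting point with Phos-tag blots.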